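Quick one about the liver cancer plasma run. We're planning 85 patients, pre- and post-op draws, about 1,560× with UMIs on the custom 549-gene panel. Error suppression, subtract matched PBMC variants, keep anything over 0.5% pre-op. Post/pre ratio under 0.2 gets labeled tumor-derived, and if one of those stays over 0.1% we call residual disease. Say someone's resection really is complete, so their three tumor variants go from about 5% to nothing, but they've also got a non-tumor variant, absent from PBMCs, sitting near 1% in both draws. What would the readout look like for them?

The thing I'd look at is how few molecules sit behind those percentages. Taking 1,560× as depth after UMI collapsing, 5% is about 78 mutant molecules, 1% is about 16, and just two will clear your 0.1% cutoff. So could counting noise make that non-tumor variant look like a tumor variant that dropped but didn't disappear?

It does get into the analysis, since it survives PBMC subtraction and is above 0.5% pre-op. But to be labeled tumor-derived, it would have to fall from about 16 molecules to three or fewer. Sampling scatter is about four molecules either way, so even allowing for noise in both draws, that's roughly a one-in-a-thousand event or less. With a true level near 1% both times, its ratio will usually land between 0.5 and 2, well clear of 0.2. It gets classed as non-tumor, and the 0.1% rule is never applied to it.

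The three real tumor variants pass the pre-op filter easily, give ratios of essentially zero, and get labeled tumor-derived. For one to exceed 0.1% afterward, you'd need two independent errors producing that exact base change. With working UMI error suppression and only three sites being checked, that's unlikely, and a single stray molecule would read as about 0.06%, below the cutoff.

So you'd see four variants pre-op, three labeled tumor-derived and cleared post-op, and one persisting near 1% that is excluded by its ratio. The patient is correctly called negative for residual disease.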